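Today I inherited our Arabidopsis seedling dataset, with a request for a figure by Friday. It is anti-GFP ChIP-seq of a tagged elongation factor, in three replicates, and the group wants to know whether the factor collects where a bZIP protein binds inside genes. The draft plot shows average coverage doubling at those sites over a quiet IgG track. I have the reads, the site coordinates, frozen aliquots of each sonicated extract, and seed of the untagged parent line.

Before trusting that doubling, I need to know what went into the immunoprecipitation. Factor-bound sites are often accessible and can give two- to threefold extra DNA unaided. Thin IgG coverage could hide this, and neither deduplication nor mappability correction removes it. I don't know its size in these seedlings, so I must measure it.

First, I'll sequence the frozen aliquots as input, about as deeply as the ChIP. This matters most, since mismatched input makes the ratio unreliable. Both get identical processing: deduplicate each replicate, pool, and count each read once at its midpoint.

Next, each bZIP site gets an unbound partner in the same transcript, equally far from the corresponding splice site. Summing across sites in each bin gives ChIP and input counts for tests (Ct, It) and partners (Cc, Ic). I'll plot all four, widening bins if input is sparse, then plot Ct/It and Cc/Ic. Relative enrichment is R = (Ct/It)/(Cc/Ic), so library sizes cancel.

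Each bin gets Fisher's exact test on [[Ct, It], [Cc, Ic]]. For a local peak, I'll likewise compare the central window against two flanks totaling the same width. I'll shuffle test and partner labels, keeping each site's ChIP and input together, until the fraction of bins with P < 0.01 settles. If it clearly exceeds 1%, I'll tighten my threshold. A known target of the factor should also stay enriched after division.

If R sits near one, I'll write "no detectable enrichment beyond input," which leaves room for a few individual loci. If it is higher, I'll check whether an input trough is responsible. Then I'll run the same GFP antibody on untagged seedlings, where the enrichment should disappear, because active promoters and strongly transcribed genes can exceed input without the target. IgG cannot substitute for that. Any claim about pausing would also need a coincident sense-strand peak in nascent transcription.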